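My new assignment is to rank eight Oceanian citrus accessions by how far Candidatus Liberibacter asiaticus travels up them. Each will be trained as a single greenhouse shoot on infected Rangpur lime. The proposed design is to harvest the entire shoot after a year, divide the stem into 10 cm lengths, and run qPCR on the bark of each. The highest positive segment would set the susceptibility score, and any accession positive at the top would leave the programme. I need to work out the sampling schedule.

A height profile is still a set of stem tests, and that matters more than the spacing. On this rootstock, several Oceanian genotypes have positive stems, reaching the apex in some hybrids, while leaves and forced regrowth remain negative and budwood does not transmit. Such a hybrid would tie with sweet orange for the worst score. Grinding up the whole shoot would also destroy the material I need to tell them apart.

Would weighting by Ct rescue the ranking? Tip signals are usually weak, but they can approach susceptible levels, though that extreme is known from very few plants. Nor does a Ct tell me whether the cells are alive. I need the plants intact and a different basis for the score.

At setup, I will add sweet orange scions, reserve uninfected controls and healthy sweet orange recipients, and verify that every challenge rootstock is infected.

For 24 months, I will sample leaves. Each extraction gets either 0.5 g of midribs or 0.3 g of bark, never a mixture, and each 16S reaction gets 100 ng of DNA. I will call Ct 34 or lower positive, above 36 negative, and the interval suspect. Any positive stem gets retested with midribs and young flush from the same shoot and both kinds of control. An accession whose leaves are reproducibly positive cannot be fully resistant.

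While the canopy is still there, I will take two 3–5 cm apical pieces and graft them onto healthy sweet orange. The recipients need tip-pruning three months later, and tests of 4–6 leaves at 12 and 24 months.

The destructive step comes last. I will cut each scion 5 cm above the union, wait 30 days, and test 5–10 new leaves. The removed stem can supply the height profile.

I will propose ranking on leaves, transmission and regrowth relative to sweet orange, and retaining every stem-only accession, however high its signal reaches.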